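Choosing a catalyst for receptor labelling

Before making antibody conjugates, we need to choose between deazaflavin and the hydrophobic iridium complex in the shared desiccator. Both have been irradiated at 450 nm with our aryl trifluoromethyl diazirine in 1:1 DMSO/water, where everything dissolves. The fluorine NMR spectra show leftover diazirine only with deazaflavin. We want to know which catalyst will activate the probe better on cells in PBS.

Half of that solvent is DMSO. Under light, deazaflavin oxidises DMSO to dimethyl sulfone and breaks down faster as a result, so these spectra probably understate its activity.

1. Retest deazaflavin in 980 µL PBS, pH 7.4, with 10 µL each of 10 mM diazirine and 1 mM catalyst in DMSO. This matters most, because it leaves only 2% DMSO. That much is tolerated, although no upper limit is established.
2. Keep iridium in 1:1 DMSO/water at matching concentrations so that it stays dissolved. Ideally, run both catalysts in both media, giving PBS most weight.
3. Seal and sparge with argon for 10 minutes, because oxygen quenches the catalyst triplet.
4. Irradiate for 1, 2, 5 and 15 minutes, since finished reactions conceal rate differences.
5. Add 100 µM 4-(trifluoromethyl)benzoic acid to normalise the ¹⁹F integrals. Percentage conversion is 100 × (1 − R/R₀), with R the diazirine-to-standard ratio and R₀ its dark-control value.
6. Confirm by labelling protein in aerated buffer, because equal conversion need not mean equal labelling.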